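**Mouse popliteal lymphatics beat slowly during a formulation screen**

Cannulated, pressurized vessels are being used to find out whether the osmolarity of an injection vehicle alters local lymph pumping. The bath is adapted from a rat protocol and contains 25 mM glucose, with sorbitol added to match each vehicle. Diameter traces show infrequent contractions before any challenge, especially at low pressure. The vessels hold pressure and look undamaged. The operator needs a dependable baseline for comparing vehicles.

**Likely causes**

Glucose this high can cut mouse popliteal frequency by roughly 40% or more through KATP channels, nearly silencing vessels at low pressure.

Sorbitol may add a second problem. In rat diaphragm, substituting it for glucose slows contractions by up to about half at constant osmolarity. Its dose tracks osmolarity, so baseline normalization cannot untangle them. That evidence covers only rat diaphragm, but sorbitol should not be assumed inert in mice.

**Remedy**

1. **Correct glucose first.** Compare frequency at the current level and about 5 mM, at equal pressure. Choose a non-suppressive concentration. These vessels generally tolerate 10–15 mM.

2. **Replace sorbitol with mannitol.** Make every bath from one base with fixed salts and glucose. Mannitol in mM roughly equals target osmolarity minus measured base osmolarity, so a 20 mOsm rise needs about 20 mM. Verify by osmometer. Avoid adjusting NaCl, which introduces ionic effects.

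3. **Validate at constant osmolarity.** Record for 5 minutes in glucose-only solution at 37°C, then for 20 minutes with part of the glucose replaced by mannitol. Keep glucose non-suppressive in both. The usable window lasts as long as these vessels agree with others left in glucose-only solution.

4. **Count every minute in mannitol.** Rat diaphragm allows about 20 minutes, but mouse vessels need their own limit. Equilibrate in glucose-only solution to avoid using it up. Record a 5-minute mannitol control baseline, then apply one test solution per vessel.

5. **Track frequency each minute.** Compare it with baseline and time-matched mannitol controls. Report peak and late responses separately, since one reading can miss a reversal.

**If concentrated baths cause no slowing**

This need not indicate a fault. Added mannitol can strongly slow rat diaphragm vessels without slowing mouse popliteal ones, and differences between labs remain unexplained. Establish your own response at fixed, non-suppressive glucose. High mannitol doses are not proven inert, and longer exposures require fresh validation.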